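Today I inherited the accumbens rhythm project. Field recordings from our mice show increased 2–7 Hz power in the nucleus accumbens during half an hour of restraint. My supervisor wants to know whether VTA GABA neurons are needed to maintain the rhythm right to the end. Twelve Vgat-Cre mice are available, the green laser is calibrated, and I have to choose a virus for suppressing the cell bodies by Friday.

I need an opsin that still works at minute 30, which points to eNpHR3.0 with continuous light at about 10 mW. Going by photocurrent size, I would have picked eArch3.0, but its effect on these cells can dwindle in under a minute. A surviving rhythm would then falsely appear independent of them.

That comparison is not well established, and experience differs among labs, so I will verify it with optrodes at least four weeks after bilateral injection. One-second pulses will identify responsive units, but only full-length illumination can test staying power.

For each bin I will divide illuminated firing by unilluminated firing, both under restraint, and multiply by 100. I will examine the first minute in seconds and the remainder in minutes. Bins should fall below 100% by Bonferroni-corrected one-sample tests, and the last should be roughly as low as the first.

The rhythm cannot serve as my proof of inhibition, since its dependence on these cells is our question. Fluorophore-only mice given identical illumination will control for heating.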